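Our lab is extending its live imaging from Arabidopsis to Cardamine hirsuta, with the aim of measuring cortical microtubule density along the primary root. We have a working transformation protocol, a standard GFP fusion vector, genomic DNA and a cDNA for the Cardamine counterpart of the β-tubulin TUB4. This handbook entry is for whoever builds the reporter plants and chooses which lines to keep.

1. **Make a T166A version of the tubulin.** Align the protein with Arabidopsis TUB4, confirm the threonine corresponding to position 166, and change it to alanine. Count from tubulin's initiator methionine, ignoring GFP. This step matters most. In Arabidopsis, wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, whereas T166A labels root microtubules strongly. Escape from phosphorylation is the likely, unproven reason. T166D gives no benefit, and S314D and T366D push the fusion into the cytoplasm.

2. **Build the wild-type version too.** The residue is widely conserved, but the benefit in Cardamine needs testing.

3. **Fuse GFP to the N-terminus of each full-length cDNA.** The Arabidopsis design needs no introns or special linker.

4. **Use the native promoter.** Start with about 1.5 kb upstream of the start codon, which suffices in Arabidopsis. Avoid 35S, because overexpressed GFP-TUB4 reduces seedling growth and survival.

5. **Inspect about ten independent lines per construct in the root cells you will measure.** Look for distinct filaments over a dim cytosol. Good leaves do not predict good roots, and if roots are consistently diffuse, more transformants are unlikely to help.

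6. **Quantify the labelling.** Draw a line across each cell and divide the number of filaments crossing it by its length, so that cells of different sizes can be compared.

7. **Stain with an anti-tubulin antibody.** GFP intensity peaks should coincide with stained filaments. Where GFP is diffuse, staining separates poor incorporation from missing microtubules.

8. **Compare root elongation, skewing and cell-file twisting with untransformed plants.** Some markers cause helical growth, and reports of normal growth with native-promoter T166A are only qualitative.

9. **Add an independent marker before studying dynamics, the kinase NEK6 or tubulin phosphorylation.** Normal dynamics have not been established, and T166A removes a candidate regulatory site.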